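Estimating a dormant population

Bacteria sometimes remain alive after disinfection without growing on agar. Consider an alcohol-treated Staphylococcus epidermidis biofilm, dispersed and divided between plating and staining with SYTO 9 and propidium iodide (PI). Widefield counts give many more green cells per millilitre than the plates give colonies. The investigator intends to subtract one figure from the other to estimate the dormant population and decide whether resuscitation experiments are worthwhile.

The subtraction rests on green dots whose interiors were never resolved. Damaged cells that have apparently lost their nucleic acids can retain peripheral SYTO 9, which PI does not displace, and would be counted here as dormant. Unless extracellular PI staining is substantial, green therefore sets an upper bound on survival and red a lower bound on damage.

Before subtracting, examine the green cells by structured illumination and reassign hollow rings to the damaged class. Only filled, PI-negative cells remain candidates for dormancy. Reports of rings are inconsistent, so establish their frequency in the biofilm concerned.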